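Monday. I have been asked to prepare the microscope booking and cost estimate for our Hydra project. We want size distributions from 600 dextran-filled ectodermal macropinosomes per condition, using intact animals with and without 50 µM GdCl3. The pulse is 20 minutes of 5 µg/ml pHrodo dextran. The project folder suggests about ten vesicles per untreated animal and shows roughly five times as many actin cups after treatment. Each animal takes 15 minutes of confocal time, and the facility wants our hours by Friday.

The hours depend on the animal count, so I have to settle the vesicle yield first. It is tempting to book for 60 controls and 12 treated animals, but the fivefold figure describes cups, and we are measuring filled vesicles. In intact Hydra, this dose raises cups markedly without a detectable rise in vesicles after our pulse. Cup abundance depends on how long cups last, whereas vesicle output depends on how many close. Twelve treated animals would probably give me only 120 vesicles.

I will therefore use the control yield for both groups. That means 600/10 = 60 animals each, or 120 in all. At 15 minutes apiece, I need 30 hours, which I will multiply by the facility's rate. The shortcut would have left us 12 hours short.

Before submitting, I must confirm that the ten vesicles came from intact animals and the same imaged area. Threaded body columns would be the wrong baseline, since they already carry roughly ten times as many cups and gain little or nothing from gadolinium.

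The uptake evidence is slim and allows a modest change, so the first sessions can serve as a pilot. I will use three independent preparations with about ten animals per condition in each. I will pulse the groups in parallel, wash, relax them in 2% urethane and image at once, staggering the pairs because urethane is cytotoxic. My analysis will nest animals within preparations. Only a gain in filled vesicles would justify releasing any hours.

I will also check the yield as soon as the first treated batch is done. If cups are up and vesicles are not, I can film actin and dextran together, taking several frames within a cup's roughly two-minute life, and score the fraction that leave a filled vesicle. A pH-insensitive dextran would show whether poor acidification is hiding some. For Friday, I am requesting 30 hours.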